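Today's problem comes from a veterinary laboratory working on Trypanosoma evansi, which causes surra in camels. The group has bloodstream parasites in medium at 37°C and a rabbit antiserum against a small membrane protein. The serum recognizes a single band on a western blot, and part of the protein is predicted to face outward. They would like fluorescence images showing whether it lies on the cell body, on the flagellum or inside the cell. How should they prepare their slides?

Most of you would add formaldehyde straight to the warm cells, to preserve everything where it was. That can erase the very signal you want. These parasites wear a dense coat of variant surface glycoprotein, or VSG. In their close relative T. brucei, fixation at 37°C can leave proteins beneath that coat undetectable. Apparently the warm, mobile VSG molecules become cross-linked into a roof, whereas cold fixation preserves gaps. Will Triton help? No, because it removes lipid, and this roof is protein.

So write this down: the cells must be cold before the fixative touches them. Room temperature is not cold enough to rely on.

Cool the centrifuge to 4°C. Put 6% paraformaldehyde on ice, along with PBS at pH 7.5 containing 10 mM glucose and 40 mM sucrose. You need the glucose because starved cells can shed their coat. Dilute the culture at once with five volumes of that buffer, spin cold, and wash again to remove serum. Resuspend gently in cold buffer, add an equal volume of fixative to reach 3%, and leave it at 0°C for ten minutes. Wash twice in the cold and settle the cells on poly-lysine. Now you may work at room temperature. Block for an hour in 5% BSA with 0.1 M methylamine, and stain.

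The evidence for this effect is limited and qualitative, and the roof is an inference, so test it in T. evansi. Fix at both 0°C and 37°C, stain each with and without 0.1% Triton, and keep the microscope settings constant. Signal everywhere suggests an exposed epitope. A need for detergent suggests an internal one. A need for cold alone suggests an external site under the coat, which you should confirm with a non-penetrating label.

Finally, VSG and permeabilized tubulin stain at either temperature, so neither will warn you of trouble. Include a shielded control, such as ISG-70 on T. brucei.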